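When does a loss prove a requirement? Mutants of the protein ATG2A, intended to stop it moving lipids between membranes, can also tether those membranes poorly, although the evidence is slight. If such a mutant fails in cells, either defect could be responsible.

Removing phosphorylation sites from a flexible protein region raises the same difficulty. The replacements can weaken binding at adjacent motifs, probably by altering flanking contacts, so phosphate receives undue credit. Each inference assumes that a second, unmeasured function survived.

**Worked case**

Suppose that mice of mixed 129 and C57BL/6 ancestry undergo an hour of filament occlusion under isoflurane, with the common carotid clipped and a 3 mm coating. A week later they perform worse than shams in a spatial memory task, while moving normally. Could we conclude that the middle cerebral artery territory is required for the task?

The clip and coating correspond to the mutations, and posterior cerebral artery flow to the unmeasured function. In many pure C57BL/6 mice, carotid closure can infarct the hippocampus and thalamus, roughly doubling the lesion. If that occurs here, hippocampal memory loss would be assigned to the wrong territory.

The conclusion must therefore wait. Published experience is mixed, and the risk in this cross is only suspected, so examine posterior sections. Then repeat with the common carotid open, a coating of about 1.5 mm, and a temporary pterygopalatine tie to restrict collateral supply. Confirm that cortical flow falls by over 80%, and ask whether the deficit persists in animals whose hippocampus and thalamus are free of infarcts.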